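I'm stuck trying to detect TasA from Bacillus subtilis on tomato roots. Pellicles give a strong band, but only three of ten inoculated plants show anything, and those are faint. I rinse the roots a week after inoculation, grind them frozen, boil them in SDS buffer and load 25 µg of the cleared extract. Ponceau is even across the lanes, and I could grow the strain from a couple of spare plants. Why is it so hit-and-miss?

Most likely you're at the detection limit. Your 25 µg is nearly all plant protein, so even Ponceau staining says little about bacterial loading, and recovering the strain doesn't mean there is enough to blot.

- Colonisation is probably sparse and variable, and rinsing removes biofilm. Dip the roots gently, pool three to five, then vortex and bath sonicate in a little PBS. Precipitate the whole suspension with 10% TCA to collect cells and matrix, wash with acetone and dissolve in about 30 µL.
- Some TasA fibres may be lost when you clear the extract. Treat that pellet with formic acid, dry it completely and run it alongside.
- Matrix production may have declined by day seven as cells sporulate. Try harvesting one to three days after inoculation.

To tell these apart, plate some suspension before adding TCA, with and without 20 minutes at 80 °C, for spore and total counts. Also blot a dilution series of pellicle extract mixed into uninoculated root extract to find your detection limit. Low counts point to abundance, mostly spores to timing, and plenty of vegetative cells to extraction or expression. Include uninoculated roots alone to check that those faint bands really are TasA.

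If the blot stays marginal, use immunofluorescence on intact roots with a tasA mutant control, which reveals patches that grinding dilutes away.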